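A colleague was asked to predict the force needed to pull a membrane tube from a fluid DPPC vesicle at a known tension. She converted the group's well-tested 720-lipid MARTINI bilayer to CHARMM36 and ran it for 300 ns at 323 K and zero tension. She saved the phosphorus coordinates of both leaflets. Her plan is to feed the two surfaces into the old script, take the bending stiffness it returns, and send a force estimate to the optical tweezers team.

A force calculated from this run would look precise while resting on an undetermined stiffness. The tube force at tension σ is f = 2π√(2κσ), so a 20% error in the bending modulus κ becomes roughly a 10% error in f.

The weak link is the inherited box. Shared leaflet motion reports on elasticity only below the decoupling wavevector qd, which falls from about 1.1 nm⁻¹ in MARTINI DPPC to 0.82 nm⁻¹ in CHARMM36. The usable range, q < 0.9qd, therefore ends at 0.74 nm⁻¹.

She should first count what that range contains. With N = 720 and an area per lipid a = 0.63 nm², the side L = √(Na/2) is about 15 nm. Evaluating q = (2π/L)√(i² + j²) over integers leaves just two nonzero magnitudes, where the MARTINI range held four. She needs more than three, and extending the trajectory adds none.

Next she should rebuild. Although 1,500 lipids is the minimum, approaching 5% in κ calls for about 1,800. The long atomistic undulations are slow, so she should plan to sample beyond roughly 700 ns.

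From the Fourier amplitudes of the two phosphorus surfaces, she can then form C(q) = Re⟨h₊(q)h₋(q)*⟩ and fit

L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

Here κ, the tilt modulus κθ and qd must all float. The fitted qd resets the cutoff, and fewer than four surviving magnitudes means a still larger box.

Scatter among equal-magnitude wavevectors and sensitivity to the fitting range give the uncertainty to carry into f. Some compensation between κθ and qd is normal. Values near 26 kT for κ and 60 mN/m for κθ are reasonable, whereas MARTINI runs 10–15% higher and about double, respectively, and cannot confirm convergence.

Support for these sizes is narrow. If the vesicles contain other lipids, she must determine qd again for that mixture.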